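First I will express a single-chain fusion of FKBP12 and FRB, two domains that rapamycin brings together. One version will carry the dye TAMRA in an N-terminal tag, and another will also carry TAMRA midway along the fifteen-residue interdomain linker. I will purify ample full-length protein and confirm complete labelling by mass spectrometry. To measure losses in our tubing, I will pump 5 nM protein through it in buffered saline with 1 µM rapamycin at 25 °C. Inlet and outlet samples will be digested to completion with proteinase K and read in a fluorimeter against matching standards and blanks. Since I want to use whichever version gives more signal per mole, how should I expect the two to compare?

Two TAMRA groups on one protein can stack into a weakly fluorescent dimer, so the intact doubly labelled fusion need not be twice as bright. Flexible attachment points and rapamycin-driven closure could favour that contact. The fluorimeter, however, will see digested samples. Once proteinase K has cut the chain between the labels, nothing holds them together. At 10 nM total dye, the average spacing is roughly half a micrometre, and rhodamine dimerisation in free solution requires concentrations thousands of times higher. Stacking and energy transfer should both disappear.

Rapamycin could stabilise the folded domains against proteolysis, leaving a little material uncut. Yet digestion is to be taken to completion, and the exposed tag and linker should be among the easiest sites to cleave. Even if 10% of the molecules kept both dyes and were entirely dark, the ratio would only fall from 2 to 1.8. A small shortfall in labelling would have a similarly modest effect, and mass spectrometry already checks for that.

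Each released dye will retain a residue or short peptide, which may alter its brightness, particularly if tryptophan is adjacent. This could make the two sites somewhat unequal, but the second label would still add signal, and matching standards absorb the difference. Reabsorption is negligible: an extinction coefficient near 90,000 per molar per centimetre gives an absorbance of about 0.001 over one centimetre. Rapamycin does not absorb appreciably at TAMRA wavelengths.

The extra dye might also change how readily the protein sticks to tubing. That would affect the amount recovered, which is what the inlet and outlet comparison measures for the chosen construct, but it would not change the fluorescence per mole in the digest.

The doubly labelled version should give about twice the signal per mole of protein. Its advantage is very likely, although the exact ratio may depart a little from two. Use that version and proceed with the measurement as described.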